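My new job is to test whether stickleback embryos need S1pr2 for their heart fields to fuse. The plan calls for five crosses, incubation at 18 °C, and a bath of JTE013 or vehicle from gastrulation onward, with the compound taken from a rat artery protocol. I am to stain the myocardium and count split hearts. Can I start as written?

I notice that I'd be trusting a rat result to tell me what a drug does in a fish. Inhibitors can lose or change targets over such distances, maybe through differences in the proteins, maybe through poor absorption. If this one does, I'd see fused hearts and wrongly call the receptor unnecessary.

In zebrafish, 50 µM JTE013 doesn't rescue S1pr2 overexpression despite its mammalian label, and 100 µM TY52156, supposedly for S1PR3, acts on S1pr1. I can't assume that sticklebacks behave likewise, but I need a pilot first.

I'll inject one-cell embryos with each stickleback S1P receptor's mRNA separately, and find amounts that give dependable phenotypes. Then I'll compare the fractions affected in vehicle, JTE013 and other antagonists at several doses. Only a treatment that rescues S1pr2 and spares the rest will go into the heart experiment.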